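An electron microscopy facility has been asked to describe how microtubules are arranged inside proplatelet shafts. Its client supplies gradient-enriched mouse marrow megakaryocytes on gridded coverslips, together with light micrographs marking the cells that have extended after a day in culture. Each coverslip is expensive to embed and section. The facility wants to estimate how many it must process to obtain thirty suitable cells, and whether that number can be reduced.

Nearly every megakaryocyte that starts a proplatelet does so in G1. With n cells per coverslip and an extending fraction f, thirty targets require roughly 30 / (n × f) coverslips before processing losses. Holding mature cells in G1 should therefore save sectioning. Serum withdrawal appears to do this, while routine replating in growth medium leaves f lower.

Because maturation itself requires cycling, the order matters. Culture for three to four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Enrich over albumin, wash gently without serum, and immediately seed in warm, serum-free DMEM. The marrow cells' usual need for hirudin no longer applies.

Obtain f from hourly imaging through 24 hours, dividing megakaryocytes with beaded, tubulin-rich extensions by all megakaryocytes. The benefit rests on one lab's evidence and is inconsistent elsewhere, so compare both media within at least three independent preparations at equal thrombopoietin. Verify viability and n, since cell loss saves no coverslips. Embed serum-fed examples too, because withdrawal increases tip number and reduces tip size.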